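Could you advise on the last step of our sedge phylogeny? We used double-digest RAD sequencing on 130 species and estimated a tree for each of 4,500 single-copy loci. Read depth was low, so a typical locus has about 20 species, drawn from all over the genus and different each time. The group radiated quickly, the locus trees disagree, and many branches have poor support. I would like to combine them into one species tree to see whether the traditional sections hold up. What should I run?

The most accurate way to summarize gene trees depends on how many species each lacks and where those absences fall. Hybrid weighted ASTRAL discounts unreliable quartets and beats unweighted ASTRAL-III with 20–60% randomly missing, but it can lose at 80%, even when the trees are noisy. Your loci lack about 85%.

First, plot locus presence against well-established clades to confirm the scatter, since restriction-site loss can follow ancestry. Clade-restricted loci would favor support-weighted ASTRID, although that advice is untested at your sparsity.

If the gaps are scattered, give your original locus trees to Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III. Asteroid is usually the most accurate of these. Recalculate missingness after any filtering, because ASTRAL-III can itself deteriorate badly above 90%. Adding Asteroid's splits to its search largely repairs that.

Finally, flag every section on which the three trees conflict. Evidence for the reversal is thin, and Asteroid's standing against weighted methods is unknown. You can check both by simulating loci on a known tree with your own gaps.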